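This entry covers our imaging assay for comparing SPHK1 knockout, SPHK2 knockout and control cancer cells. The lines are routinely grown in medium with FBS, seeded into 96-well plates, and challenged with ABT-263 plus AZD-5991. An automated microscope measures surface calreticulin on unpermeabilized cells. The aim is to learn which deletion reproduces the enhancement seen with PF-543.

1. After 24 hours in complete medium, rinse and treat in 5% delipidated FBS, keeping duplicate wells in ordinary FBS. This step matters most. Serum provides sphingosine-1-phosphate (S1P), so a knockout can receive the missing enzyme's product and look falsely normal.
2. Set a submaximal stimulus for each serum, since delipidation may sensitize cells. Begin delipidated wells near 0.25 µM ABT-263 and 0.125 µM AZD-5991 for 20–24 hours.
3. Titrate PF-543 on control cells, with and without stimulus. Focus on 100 nM, which selects for SphK1. A micromolar requirement in ordinary serum cannot establish a role for SphK2.
4. Divide each stimulated knockout or inhibitor signal by the stimulated control signal in the same serum, because baselines may differ. Enhancement by both SPHK1 deletion and 100 nM PF-543 in delipidated wells supports SphK1 loss being sufficient there.
5. Return albumin-bound S1P to some delipidated wells at the level measured in ordinary medium, and look for suppression. This check is needed because evidence for masking is limited and delipidation removes other lipids too.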